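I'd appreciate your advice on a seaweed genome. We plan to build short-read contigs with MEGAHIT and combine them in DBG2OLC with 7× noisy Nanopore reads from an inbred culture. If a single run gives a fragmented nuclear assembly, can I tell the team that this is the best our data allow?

That verdict could blame coverage for breaks you can avoid. Filtering contigs by depth and length lengthens DBG2OLC assemblies and improves their contiguity in the spider Stegodyphus dumicola with about 9× PacBio. Your organism, reads and contig assembler may behave differently.

Compare otherwise identical runs using every contig, contigs over 300 bp, and contigs over 300 bp at 0.5 to 1.5 times your long contigs' typical read depth. After polishing, examine conserved-gene completeness and duplication, plus short- and long-read alignments. Adopt filtering only if the assembly improves and those checks are no worse.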